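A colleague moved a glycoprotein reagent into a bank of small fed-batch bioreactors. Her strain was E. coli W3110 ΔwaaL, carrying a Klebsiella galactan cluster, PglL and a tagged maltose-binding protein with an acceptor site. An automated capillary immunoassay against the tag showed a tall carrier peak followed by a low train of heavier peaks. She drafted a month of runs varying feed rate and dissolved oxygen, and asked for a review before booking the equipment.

Tuning the process is the usual response to poor output, but every run would share a host that may itself be the limit. W3110 makes no O-antigen because wbbL is disrupted. The neighbouring genes survive the waaL deletion and can suppress foreign glycosylation. Where they do, removing them can be worth roughly tenfold in sugar yield.

She should first integrate unsaturated, baseline-corrected traces and divide the heavier peaks' area by the total carrier area. Glycan-specific serum and a control without PglL will verify those peaks. A ligase-positive host can be immunostained to confirm galactan synthesis.

If conversion is as low as it looks, she should delete wbbH through wbbL by Lambda Red, excise the marker and retain wecA. She can then run both hosts with identical plasmids, feed and induction, comparing conversion and purified conjugate sugar per litre.

That pairing matters because some systems convert well with the genes present, and a pathway that borrows one of their enzymes could get worse. The feed trials belong afterwards, in the better host.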